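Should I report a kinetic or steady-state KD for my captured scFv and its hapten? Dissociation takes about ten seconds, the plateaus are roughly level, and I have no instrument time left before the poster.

Report the steady-state KD. Dissociation that fast leaves little curvature for a reliable kinetic fit, and level plateaus are what equilibrium analysis needs.

1. Subtract the reference and blanks, and apply solvent correction if you used DMSO and recorded it.
2. Average about five seconds near the end of each injection, and fit response against concentration to a 1:1 model. Check that a slightly earlier window gives a similar KD.
3. Confirm that the curve bends towards saturation, ideally reaching at least three to five times KD, with an Rmax plausible for the captured scFv. If it only starts to bend, call the KD approximate. If it stays linear, report KD as greater than your top concentration.

On the poster, show the sensorgrams beside the binding curve and state the number of replicates.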